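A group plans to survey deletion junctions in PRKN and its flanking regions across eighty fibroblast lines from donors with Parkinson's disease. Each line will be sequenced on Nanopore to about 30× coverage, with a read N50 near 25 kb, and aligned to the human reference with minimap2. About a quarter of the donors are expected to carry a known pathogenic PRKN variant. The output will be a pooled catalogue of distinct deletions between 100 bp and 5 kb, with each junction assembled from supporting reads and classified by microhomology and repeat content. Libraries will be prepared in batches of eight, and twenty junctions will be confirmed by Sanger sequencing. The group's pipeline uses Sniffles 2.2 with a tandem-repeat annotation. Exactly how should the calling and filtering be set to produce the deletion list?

The main question is whether ordinary germline calling would miss what you want. PRKN lies in a common fragile site, so fibroblasts could acquire deletions in culture. However, at 30× a deletion on one allele in 10% of cells gives only 30 × 0.5 × 0.1 = 1.5 reads, too few to assemble a reliable junction. Mosaic mode would not fix that. An inherited heterozygous deletion gives about 30 × 0.5 = 15 reads, which is ample.

Read length is no obstacle, since 25 kb reads comfortably span these events. Nanopore indel errors are mostly far below 100 bp, and ligation chimeras should rarely repeat a junction. Many pathogenic PRKN deletions exceed 5 kb, so their absence from your list would not indicate failure.

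The tandem-repeat annotation helps consolidate scattered alignments of one event, but breakpoints within those repeats remain ambiguous. Merging matters more. Sniffles combines calls by approximate position and size, so it could collapse different junctions into one, undercounting the very thing you are cataloguing.

I would therefore align with the map-ont preset and call each line separately in default germline mode, using --reference, --tandem-repeats, --minsupport auto, --mapq 20, --minsvlen 50 and --output-rnames. Keep PASS deletions in your interval with at least five supporting reads, without requiring PRECISE or recurrence across donors. Assemble each junction within its own line, then apply the 100 bp to 5 kb limits to the assembled length.

I am fairly confident this will recover most inherited deletions outside difficult repeats, largely as common polymorphisms, although an expanded culture clone could also pass. My one precaution is to define distinct deletions by their left-aligned, assembled junctions instead of by the Sniffles merge, spending your twenty Sanger confirmations preferentially on singletons and near-identical pairs.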